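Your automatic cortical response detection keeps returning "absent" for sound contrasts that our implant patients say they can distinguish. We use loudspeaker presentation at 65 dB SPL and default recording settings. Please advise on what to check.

The likeliest explanation is that the default settings are looking for a response to sound onset, whereas a contrast evokes a smaller acoustic change complex. An "absent" result only means that no response was detected above the noise. I can't see your system's settings, so first run a plain sound against silence. If that is detected, concentrate on the first two checks below. If not, start with the third and fourth.

1. Check the stimulus and analysis window. Put the change within a continuous sound, at least 500 ms after onset, with no gap or click, and leave 1 to 2 seconds between sounds. The detector should examine roughly 50 to 350 ms after the change. If its window is fixed, move the trigger or export the data.

2. Collect enough clean sweeps. Aim for 200 to 300 per contrast, filtered at about 1 to 30 Hz, with impedances below 5 kΩ. Keep patients alert with a silent subtitled film, and disable early stopping if it cuts runs short.

3. Look for implant artifact, typically a deflection that starts immediately and lasts as long as the sound. Record from Cz against the mastoid opposite the implant, with leads away from the coil.

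4. Check what the processor delivers. Your 65 dB SPL is reasonable, but verify it at the microphone. Gain control and noise reduction can shrink changes in sustained sounds, so disable adaptive features where possible, and plug or mask the other ear if it has useful hearing.

5. Confirm discrimination with a three-interval forced choice task using the same sounds and program. Patients may distinguish separate tokens using cues that your recording stimulus lacks.

Overlay odd and even averages as well. A repeatable N1-P2 marked "absent" implicates the detector, so send those traces and settings to the manufacturer. If even a large contrast, such as /u/ to /i/, gives nothing, report the test as inconclusive and rely on the behavioral result.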